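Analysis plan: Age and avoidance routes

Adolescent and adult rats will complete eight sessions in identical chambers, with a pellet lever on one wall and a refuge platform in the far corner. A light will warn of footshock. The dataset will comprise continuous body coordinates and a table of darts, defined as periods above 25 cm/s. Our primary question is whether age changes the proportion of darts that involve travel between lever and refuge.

Conventional scoring uses only the zones touched during each dart. Because this captures just the fastest fragment, crossings can look like activity at one goal, creating apparent age differences in route.

We will therefore classify every dart twice as lever, platform, both or neither: once as detected, and once from 1 s before onset to 1 s after offset. We will report age comparisons under both definitions, basing conclusions about travel on the extended paths. The margin is provisional, so we will verify it on video and repeat with 0.5 s and 2 s.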